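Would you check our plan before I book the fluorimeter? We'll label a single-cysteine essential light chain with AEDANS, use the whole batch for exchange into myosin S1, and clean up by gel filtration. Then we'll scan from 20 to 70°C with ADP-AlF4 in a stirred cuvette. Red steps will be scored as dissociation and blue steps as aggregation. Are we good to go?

I'd pause at the scoring rule, which presumes the spectrum of a state you won't have measured. A probe whose carrier leaves a partner is still attached to protein, and that protein may shield it as well as before, or better. Colour alone can't tell coming apart from clumping together.

For the essential light chain, AEDANS can emit about 5 nm further to the blue when free than when bound to the heavy chain. A blue step thus most likely marks the chain coming off as the regulatory domain melts. Your rule would call that aggregation, and with no red step you'd conclude that the chain never leaves.

Hold some labelled chain back from the exchange. Compare its spectrum with that of labelled S1 at 20°C, exciting at 365 nm, because the evidence for the direction is slim and your site may differ. Then heat each at the same rate, following I450/I535. If release is responsible, the free chain should start bluer and stay level while S1 steps towards it. You can also delay aggregation with an equal mass of αB-crystallin, which should leave a release step where it was. Write your scoring rule from the measured difference between free and bound chain.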